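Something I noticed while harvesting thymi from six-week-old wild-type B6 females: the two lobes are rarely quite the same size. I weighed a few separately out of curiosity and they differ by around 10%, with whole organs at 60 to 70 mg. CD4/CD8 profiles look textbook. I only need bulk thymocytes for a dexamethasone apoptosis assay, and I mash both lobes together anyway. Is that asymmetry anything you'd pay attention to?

No, that's normal. The two lobes are rarely identical, and a 10% difference is only about 3 mg, which ordinary anatomy, where you divide them and a little adherent fluid can easily account for. A total of 60 to 70 mg is right for six-week-old B6 females, and your CD4/CD8 profiles support that, so keep pooling the lobes.

Handling matters much more for the assay, because thymocytes die readily on their own in culture. Mash gently, plate promptly and include a vehicle control at each time point so you can separate that background from the dexamethasone effect.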